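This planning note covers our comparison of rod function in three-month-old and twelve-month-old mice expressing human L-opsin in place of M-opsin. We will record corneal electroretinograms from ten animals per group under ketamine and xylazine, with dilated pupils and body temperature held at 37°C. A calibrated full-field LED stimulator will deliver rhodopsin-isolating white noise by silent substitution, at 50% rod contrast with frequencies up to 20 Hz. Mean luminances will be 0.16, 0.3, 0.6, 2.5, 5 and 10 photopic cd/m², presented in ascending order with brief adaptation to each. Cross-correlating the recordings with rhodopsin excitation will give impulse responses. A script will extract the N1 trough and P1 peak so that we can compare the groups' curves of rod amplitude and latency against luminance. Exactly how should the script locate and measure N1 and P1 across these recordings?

My first thought is to take the first trough and the following peak, but that assumes every luminance gives the same waveform above noise.

Could the rods approach saturation? Assuming 500 isomerizations per rod per second for each cd/m², the range runs from 0.16 × 500 = 80 to 10 × 500 = 5,000. The top could strongly suppress briefly adapted rods, but a severalfold lower conversion would ease that, so this settles nothing. Responses might shrink into noise, or change shape and even polarity as rod pathways shift and residual cone signals matter more, although labs report mixed results on whether polarity reverses. A script could then mislabel lobes and report a false latency jump.

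Could fixed measurement times avoid that? No, because adaptation and possibly age alter latency. The 20 Hz limit also blurs features over roughly 1/(2 × 20) s = 25 ms and can add side lobes, so the first dip need not be N1. Controlled temperature and dilated pupils remove two other sources of drift.

I would therefore use a template for each luminance, averaging both ages equally and preserving sign. Starting at the dimmest, I would identify the main trough and following peak, provisionally within 15–90 and 50–180 ms, then follow them upward through the luminances. For each animal, the script should find local extrema within about 20 ms of the template times, with N1 preceding P1. It should measure N1 from the mean baseline at −150 to −50 ms, P1 from the N1 trough, and both latencies from zero lag.

I expect this to work at the three dim levels, but am much less sure from 2.5 cd/m² upward, so I would add two rules. Accept only peaks that recur in both halves of the recording and exceed three baseline standard deviations. Where that fails, or the template inverts or loses its trough-peak shape, leave N1 and P1 unassigned and report the waveform and its fixed-window RMS amplitude against noise.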